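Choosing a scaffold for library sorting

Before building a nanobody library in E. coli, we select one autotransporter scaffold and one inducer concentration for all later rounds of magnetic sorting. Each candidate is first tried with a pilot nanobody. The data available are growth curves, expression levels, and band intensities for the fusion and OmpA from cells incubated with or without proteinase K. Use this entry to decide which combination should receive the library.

The customary choice is the candidate that loses the most fusion while keeping its OmpA. This can reward envelope damage. Leaky cells may retain nearly all their OmpA yet lose about half their soluble periplasmic protein, so the apparent winner could hold its nanobodies where beads cannot reach them.

1. Reprobe every candidate's mock and digested samples for SurA. Leakage varies with the construct and induction, so empty-vector cells cannot substitute.
2. Calculate treated divided by mock for the fusion (F) and SurA (S). Advance only candidates with F below S by more than replicate variation, because equal losses need no display to explain them.
3. Use 1 − F/S only for coarse grouping. It is unvalidated and presumes that internal fusion is digested as readily as SurA.
4. Where S is low, retest with less inducer or digest on ice for 60 minutes, since heavy background loss makes ranking unreliable.
5. Commit the library after immunofluorescence of unpermeabilized cells, with displayed and periplasmic controls, confirms your choice. Sorting requires cargo that is reachable from outside.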